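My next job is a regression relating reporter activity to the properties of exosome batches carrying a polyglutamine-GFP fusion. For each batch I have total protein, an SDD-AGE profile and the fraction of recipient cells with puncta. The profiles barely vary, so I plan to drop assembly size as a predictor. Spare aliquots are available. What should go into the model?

An SDD-AGE profile records SDS-resistant polymers and says little about small oligomers, so your batches may vary in size distribution after all. Measure that before dropping the predictor.

Match intact exosomes in PBS by fusion protein content, since total protein is a poor proxy. Combine 10 µL with 5 µL of fresh 0.015% glutaraldehyde, giving 0.005%, and hold for 15 minutes at 37°C. Add 1 µL of 1 M Tris-HCl, pH 8. Now denature in SDS, separate on a 4–12% Bis-Tris gel, and immunoblot, keeping the top of the gel. Check loading with untreated aliquots.

Also cross-link exosomes and lysate from cells whose fusion remains soluble. Adjust the glutaraldehyde if necessary so that this lysate stays monomeric. The control exosomes may still smear, so do not score a smear alone as aggregate.

For each batch, divide the signal in discrete oligomer bands by the whole lane signal. Enter that comparative index alongside particle count. Evidence that small oligomers cause better seeding is thin, so check whether any association survives adjustment for vesicle number.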